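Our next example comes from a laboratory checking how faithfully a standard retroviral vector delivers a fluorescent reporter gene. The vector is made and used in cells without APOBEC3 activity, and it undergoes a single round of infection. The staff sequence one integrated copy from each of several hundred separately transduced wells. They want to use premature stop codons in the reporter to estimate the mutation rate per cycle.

Should matching stops count separately? In an infected host, a defective genome can keep replicating, probably using proteins from intact genomes, so several sequences may record one mutation. There, you would count the family once.

But this vector goes through one round, and every sequence comes from a different well. No sampled copy inherited its stop through continuing infection. Go ahead and count every stop to obtain N. Add up the possible stop-creating substitutions over all sequenced reporters to obtain T. Assuming equally likely substitutions, report 3N/T with an exact Poisson interval.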